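Does your label pick out the cells you think it does? CD115 is commonly treated as a macrophage badge, but in washings from the mouse abdomen, apparent dendritic cells wear it as well. Without a further stain, they are added to the macrophage total.

Similarly, a dye lights up a row of three neurons in two related worms. They are probably different trios, so names need support from features such as axon routes. In each case, familiar staining conceals unfamiliar membership.

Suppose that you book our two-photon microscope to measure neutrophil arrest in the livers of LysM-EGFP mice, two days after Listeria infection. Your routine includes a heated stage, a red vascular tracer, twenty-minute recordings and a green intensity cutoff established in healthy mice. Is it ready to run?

We would query any identity rule moved to new conditions, since additional populations may satisfy it there. Your cutoff, like CD115 or the dye, could collect strangers, in this case monocytes whose pauses would be credited to neutrophils. In established splenic Listeria infection, these two populations lose their resting difference in brightness. In liver, that remains a suspicion.

Intensity identifies a cell type only where it has been checked independently, so book the cytometer first. Run healthy and infected liver at identical settings, matching your dose and timing. Among CD11b-positive cells, overlay EGFP for Ly6G-positive neutrophils and Ly6G-negative, Ly6C-high monocytes. If they overlap substantially, add a neutrophil label or describe your tracks as myelomonocytic.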